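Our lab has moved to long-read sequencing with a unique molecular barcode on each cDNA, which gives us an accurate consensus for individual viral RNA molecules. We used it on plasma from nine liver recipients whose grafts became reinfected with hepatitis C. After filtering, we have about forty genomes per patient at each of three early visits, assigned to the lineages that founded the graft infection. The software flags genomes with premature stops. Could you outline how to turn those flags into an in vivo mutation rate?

The key is to count mutation events. Barcodes merge reads from one molecule, but different molecules can inherit the same stop, probably because intact genomes in the cell supply the missing proteins. Adding up flags would count that mutation repeatedly.

1. Check for host editing, seen as excess guanine-to-adenine changes at tryptophan codons in APOBEC3-preferred contexts. If it is present, estimate a separate rate for its targets, merging repeats there only with evidence of common ancestry. Proceed with the other sites.

2. Compare each genome with its founder lineage's consensus. For every stop made by one base change, record the patient, lineage, visit, position and substitution.

3. Combine each patient's three visits and group stops by position and substitution. Working visit by visit would miss persistent stops.

4. Let N be the number of groups. Keep matches separate if they come from different patients or clearly arose in different lineages.

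5. Obtain T by summing the possible stop-creating substitutions over all genomes. Retain identical genomes with different barcodes, since each could have revealed a new mutation.

6. Compute μ = 3N/T per nucleotide per cycle, assuming equally likely substitutions, and attach an exact Poisson interval. With around ten events, expect roughly twofold uncertainty.

7. Check your depth. With n genomes per patient and R possible stop changes per genome, expect R × n(n−1)/2 × (μ/3)² chance matching pairs. For n = 120, R = 1,000 and μ = 0.00003, that is about 0.0007, so merging is safe. The formula fails at hotspots, and much deeper runs should not be merged automatically.

8. List the repeats and show the unmerged estimate alongside yours. Persistence and shared linked mutations outside hotspots support descent, while a stop found in many patients suggests a hotspot or artifact.

Your result will probably remain somewhat high. Barcodes cannot correct reverse transcription errors, and some stops observed once may be inherited.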